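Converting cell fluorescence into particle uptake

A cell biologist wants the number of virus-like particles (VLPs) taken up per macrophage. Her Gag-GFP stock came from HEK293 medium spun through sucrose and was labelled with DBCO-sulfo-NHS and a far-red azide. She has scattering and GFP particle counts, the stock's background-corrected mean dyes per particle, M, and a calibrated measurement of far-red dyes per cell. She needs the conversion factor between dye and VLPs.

The stock's dye is shared between VLPs, averaging V each, and co-purified vesicles, averaging E. With vesicle fraction f = 1 − GFP count/scattering count, adding their contributions gives

M = fE + (1 − f)V, so V = (M − fE)/(1 − f).

Using M as the VLP loading assumes V = E, which common cellular origin does not guarantee. Even a vesicle minority can carry almost everything.

Measure E on mock-transfection vesicles with the same culture history, vesicle concentration and labelling, and verify by two-colour particle imaging. If fE equals M within error, far-red uptake chiefly reports vesicles and cannot be converted into VLP numbers.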